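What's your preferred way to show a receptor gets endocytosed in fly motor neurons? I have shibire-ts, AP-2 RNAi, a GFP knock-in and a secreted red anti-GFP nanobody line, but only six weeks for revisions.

I'd do antibody feeding in third instar fillets, with shibire-ts as the block. It shows uptake within a defined window and needs only one cross if you use hemizygous shibire males. The GFP must be extracellular, both for this and for your nanobody.

Dissect in calcium-free HL3 and label live with anti-GFP for 30 minutes at 4°C. Wash, then chase for 0, 10 and 30 minutes at 22°C or 34°C, using prewarmed saline. Fix, stain surface antibody with a saturating secondary without detergent, then permeabilize and detect the internalized pool in another color. Compare shibire and control larvae at both temperatures, and include larvae without the knock-in. Measure the internal fraction within an anti-HRP mask in about ten larvae per condition, averaging per animal.

Set up the crosses today, including AP-2 RNAi with OK371-GAL4 in the knock-in background, and pilot the staining while they grow. The RNAi is supporting evidence, since chronic knockdown also alters synapse development.

The secreted nanobody is my fallback, and the better choice if the receptor is in cell bodies that antibodies can't easily reach. Express it from fat body or muscle for the NMJ, or from nearby glia for cell bodies, and look for red and green internal puncta that decrease with AP-2 RNAi. Score puncta and total red separately, using GFP to check expression. If accumulated internal nanobody supplies most of the red, blocking uptake can dim the neuron even as surface receptor rises. Avoid expressing the nanobody in the motor neurons, where it could bind receptor before reaching the surface.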